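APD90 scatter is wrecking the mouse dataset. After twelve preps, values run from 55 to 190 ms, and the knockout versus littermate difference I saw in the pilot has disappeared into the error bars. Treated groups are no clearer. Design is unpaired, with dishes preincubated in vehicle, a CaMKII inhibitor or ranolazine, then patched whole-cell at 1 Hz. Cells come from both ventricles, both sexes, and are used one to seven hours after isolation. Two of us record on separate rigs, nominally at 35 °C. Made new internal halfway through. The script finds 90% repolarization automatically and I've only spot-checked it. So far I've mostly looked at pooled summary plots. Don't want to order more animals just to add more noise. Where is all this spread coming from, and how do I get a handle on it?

My bet is regional cell differences plus rig or time effects, and you can check much of this without new mice. First plot APD90 by prep date, rig, hours since isolation and sex, within each group.

1. Mixed regions produce spread within preps, since right ventricular and epicardial cells repolarize faster. Use only left ventricular free wall from now on.

2. An offset between rigs suggests temperature or technique. Measure beside the cell with one thermistor, then swap operators.

3. A step halfway through implicates the internal. Check pH, osmolarity and EGTA, then freeze aliquots of one batch. Heavy calcium buffering could also mask a CaMKII effect.

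4. Drift with time suggests deteriorating cells. Record within five hours, at a fixed time after break-in, and apply blinded cutoffs, such as a resting potential negative to -70 mV.

5. The script may misread the slow tail, where a few millivolts shift APD90 considerably. This is quickest to check, so overlay its markers on the twenty most extreme traces today.

Reanalyse log APD90 with mouse as a random effect and rig and internal as covariates. If scatter persists, switch to acute drug application within cells, ideally with perforated patch, and balance genotypes across rigs. If it tightens and the genotype difference stays absent in vehicle cells, the pilot probably overestimated it.

Don't count on shortening in the ranolazine group. At 30 µM it can prolong mouse APD90 despite blocking late sodium current, presumably through other channels. Check its direction at your dose in paired recordings, and use the more selective eleclazine at 10 µM to test the role of late current.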